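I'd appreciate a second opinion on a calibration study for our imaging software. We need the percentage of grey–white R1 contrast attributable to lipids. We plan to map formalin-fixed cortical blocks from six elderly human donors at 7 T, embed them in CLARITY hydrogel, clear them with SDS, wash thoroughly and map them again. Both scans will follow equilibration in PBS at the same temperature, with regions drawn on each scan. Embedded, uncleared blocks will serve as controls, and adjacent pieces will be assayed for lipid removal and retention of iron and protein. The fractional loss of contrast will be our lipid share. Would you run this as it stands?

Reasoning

Your subtraction treats the cleared block as the same tissue with only its lipid missing, so I am looking for what else changes. SDS could remove iron or protein, but you assay both. Temperature and free fixative affect R1, but matched PBS equilibration should handle them, and the embedded controls capture the effect of adding gel.

That leaves the volume the remaining material occupies. CLARITY was designed to preserve structures for microscopy, where some expansion is tolerable. R1, however, depends on the concentration of macromolecules and iron relative to water. Hydrogel tissue commonly swells during clearing, and returning it to PBS need not restore its size. Your assays could therefore show excellent retention while everything retained has been diluted. The uncleared controls would probably miss this because their intact membranes restrain swelling.

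Would the error be large enough to matter? As an illustration, 15 percent linear expansion gives about 50 percent more volume, which would cut the remaining nonlipid contrast by roughly a third. You would credit that loss to lipid. Grey and white matter may also swell differently, shifting the result either way, and drawing fresh regions on each scan would conceal the deformation just as the boundary becomes harder to see.

I think swelling is likely to bias your percentage, although I cannot predict by how much, so I would not run it unchanged. Measure local expansion by registering the scans with vessels or other landmarks, carrying the original regions across. Then, separately for grey and white matter, multiply the cleared R1 in excess of a matched blank gel by the regional volume ratio before recalculating contrast. That correction assumes roughly linear relaxation with concentration, so calibrate against it as an approximate lipid share.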